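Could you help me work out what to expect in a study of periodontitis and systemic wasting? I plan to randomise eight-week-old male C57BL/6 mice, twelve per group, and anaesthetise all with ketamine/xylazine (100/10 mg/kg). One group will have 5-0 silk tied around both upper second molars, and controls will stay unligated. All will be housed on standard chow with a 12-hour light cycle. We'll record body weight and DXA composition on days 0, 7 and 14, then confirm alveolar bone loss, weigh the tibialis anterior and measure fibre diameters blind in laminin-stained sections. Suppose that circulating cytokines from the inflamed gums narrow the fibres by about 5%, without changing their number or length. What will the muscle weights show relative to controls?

Muscle mass follows fibre volume, so with number and length unchanged it scales with diameter squared. Fibres at 95% of control diameter have about 90% of the area. They make up most of the tibialis anterior, so unchanged connective tissue will dilute that loss only slightly.

Anaesthesia and diet are shared between groups, but sore gums are not, so reduced chewing could add wasting that would not cancel. To rival your assumed effect, it would probably take a sustained food deficit that left the mice roughly 5–10% lighter than controls. The silk sits at the gumline, leaving the biting surfaces and incisors usable, so a brief dip in intake with recovery well before day 14 is more likely. Your day 7 and 14 weights and DXA fat mass should flag a deficit that large, and weighing the food would help identify its cause.

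Expect the tibialis anterior to be about 9–10% lighter in ligated mice. For a control muscle of roughly 45–50 mg, that is a deficit of 4–5 mg, readily measurable with consistent dissection. Because these mice are still growing, some of it may represent reduced gain.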